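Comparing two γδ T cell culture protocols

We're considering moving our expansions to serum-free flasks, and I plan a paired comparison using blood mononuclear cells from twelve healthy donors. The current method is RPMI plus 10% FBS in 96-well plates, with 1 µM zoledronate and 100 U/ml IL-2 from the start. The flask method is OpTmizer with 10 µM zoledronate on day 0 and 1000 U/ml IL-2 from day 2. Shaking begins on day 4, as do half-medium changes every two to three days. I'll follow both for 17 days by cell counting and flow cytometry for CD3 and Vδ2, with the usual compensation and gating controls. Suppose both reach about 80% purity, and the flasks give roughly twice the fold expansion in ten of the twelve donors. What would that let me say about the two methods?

Pairing removes much of the large donor-to-donor variation in Vδ2 expansion. With the same starting cells and similar final purity, twice the fold expansion means about twice as many Vδ2 cells per cell seeded. Ten of twelve donors favouring flasks gives a two-sided sign-test p of about 0.04, even if the other two go the opposite way.

Might the tenfold higher zoledronate and IL-2 harm the cells? Prolonged zoledronate exposure can, but this single dose is diluted by medium changes from day 4, and 1000 U/ml IL-2 is routine for these cultures. Any cell loss is also already included in the day 17 live count, and it would work against the flasks, so it cannot explain their advantage.

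Report the geometric mean paired ratio and its confidence interval for all twelve donors. Because several conditions change together, the gain belongs to the protocol as a whole.

You could say that the serum-free flask method gives roughly twice the Vδ2 expansion in most healthy donors at the same 80% purity, which supports switching.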